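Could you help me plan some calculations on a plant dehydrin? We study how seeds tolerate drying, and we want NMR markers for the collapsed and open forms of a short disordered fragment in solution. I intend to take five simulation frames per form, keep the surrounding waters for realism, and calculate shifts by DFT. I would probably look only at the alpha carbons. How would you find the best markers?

I would widen the search to all nuclei and postpone the DFT. In a disordered, proline-rich peptide sampled this sparsely, explicit waters give better absolute amide proton shifts but remove most of the distinction between very compact and very extended forms. Your fragment may behave likewise, but it is a different system, and labs do not all get the same result.

First, put the frames through UCBShift-X or another fast empirical predictor. Look for mean differences exceeding 3.29 pooled standard deviations. Expect few, and do not assume they will be alpha carbons.

Should you need DFT for missing nuclei, pick several residues beforehand. Compute the same frames in COSMO, at dielectric 78.4, with and without the waters within 4 Å. If neither version distinguishes the forms, pick more residues. For any promising marker that waters weaken, average over independent water arrangements around each frozen frame until the means level off, and trust it only if separation returns.

For the full screen, keep waters where useful separation survives, and leave them out if they consistently reduce it.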